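Has a reaction ended, or has the observer merely left? The motor enzyme ACF shifts nucleosomes, the protein reels on which DNA is wound. In short supply, it appears to leave certain defective reels at a fragment's center. Sampling over days reveals further movement, probably reflecting slow equilibration.

The channel activator Yoda1 draws water from red cells promptly in saline, but only after hours in culture medium, probably owing to lower calcium. Both systems are underestimated when slow conditions are timed as though they were fast.

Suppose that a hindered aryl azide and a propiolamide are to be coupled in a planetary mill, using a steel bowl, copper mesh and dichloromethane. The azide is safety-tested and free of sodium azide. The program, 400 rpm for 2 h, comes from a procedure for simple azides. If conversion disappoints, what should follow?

A duration has been transferred to a harder case, where incomplete progress can masquerade as a ceiling. Steric bulk may slow this coupling as scarce enzyme slows sliding, making serviceable mesh look ineffective.

Chemistry supplies a second adjustment. In shaker mills, sodium ascorbate can improve such couplings although the copper is metallic, with good yields taking 6–8 h. This rests on few substrates, lacks a proven mechanism, and needs checking under planetary motion. Repeat with one equivalent of ascorbate beside an additive-free bowl, and assay both by quantitative NMR at 3, 6 and 8 h. Extend any rising curve before changing the copper source.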